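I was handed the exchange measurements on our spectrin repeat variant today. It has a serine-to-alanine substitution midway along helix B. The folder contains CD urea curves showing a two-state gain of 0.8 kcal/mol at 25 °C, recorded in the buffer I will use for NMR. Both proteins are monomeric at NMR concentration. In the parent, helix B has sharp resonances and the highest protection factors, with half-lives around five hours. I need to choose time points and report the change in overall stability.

The natural first move is to turn the CD gain into a slowing factor and stretch the variant's schedule accordingly. With RT at 0.59 kcal/mol, exp(0.8/0.59) is about four, which would put the variant's core half-lives near twenty hours.

Is there any reason to distrust that? There would be if the substitution steadied a loose helix outside the core. CD sees all helices, so a local improvement can pass for a global one in a two-state fit while the slowest amides hardly respond. I would recognize such a segment in the parent by weak protection or broadened lines. Helix B has sharp lines and the strongest protection in the molecule. The change is in the structure that opens last, so I will use the CD prediction as it stands.

First, I will prepare both samples at the same concentration, temperature and pD. The buffer already matches the titrations, and self-association has been ruled out.

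Second, I will take a quick spectrum straight after adding D2O to establish starting intensities. Serial two-dimensional spectra will then cover about a quarter of a half-life to three half-lives for each protein. That means roughly 1 to 15 hours for the parent and 5 to 60 hours for the variant.

Third, I will fit each peak's decay to an exponential and calculate PF = k_intrinsic/k_observed. The substitution alters intrinsic rates at that residue and the next, so each protein needs its own reference values.

Fourth, I will confirm EX2 behavior by checking that observed rates track intrinsic rates over a small change in pD.

Finally, I will report RT ln(PF_variant/PF_parent), averaged over the most protected core amides, with its uncertainty, and list the other sites separately. I expect something close to 0.8 kcal/mol, and I am booking the spectrometer on that basis.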